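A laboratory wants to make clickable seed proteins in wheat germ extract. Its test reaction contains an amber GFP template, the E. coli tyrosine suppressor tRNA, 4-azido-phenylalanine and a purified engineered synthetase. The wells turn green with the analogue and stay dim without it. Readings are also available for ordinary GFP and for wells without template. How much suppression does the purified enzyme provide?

A hasty calculation would award the enzyme all the analogue-dependent fluorescence, including any the extract makes unaided.

Ribosomes accept charged suppressor tRNA regardless of what charged it. After subtracting the template-free blank, call the complete signal C, the analogue-free signal N and ordinary GFP R. Now introduce H, a reaction lacking only the added synthetase. Then:

C − N = (C − H) + (H − N).

A dead enzyme makes the first term zero. The second remains positive if host enzymes load the analogue, so a large C − N proves nothing about the preparation.

Therefore, measure H alongside the other reactions, and require C to exceed it reproducibly. Report total suppression as C/R, host-only suppression as H/R and the gain as (C − H)/R. Because both routes share tRNA and ribosomes, that gain is not the fraction your enzyme charged.

Host charging of this azide is inferred from limited fluorescence evidence in tobacco BY-2 lysate. Wheat germ may differ. If your H is at background, the original comparison suffices.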